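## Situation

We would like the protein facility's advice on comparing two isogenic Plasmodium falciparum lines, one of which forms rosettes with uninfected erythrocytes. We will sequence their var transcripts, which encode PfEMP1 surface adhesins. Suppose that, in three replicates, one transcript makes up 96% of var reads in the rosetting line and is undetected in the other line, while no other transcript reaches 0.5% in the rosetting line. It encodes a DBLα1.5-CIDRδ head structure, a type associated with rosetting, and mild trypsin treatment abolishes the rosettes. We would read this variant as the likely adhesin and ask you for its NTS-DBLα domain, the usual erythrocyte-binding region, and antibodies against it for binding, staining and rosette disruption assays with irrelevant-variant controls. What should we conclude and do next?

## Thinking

The step to examine is the jump from an abundant transcript to a surface adhesin. That inference works when a culture mostly expresses one var gene and its phenotype depends on PfEMP1, so I would ask whether either condition fails here.

Could a minority of parasites be making the rosettes with another variant? That is a real problem in mixed, switching cultures, but your candidate accounts for 96% of reads in three replicates and no rival reaches 0.5%. Unless rosettes are very rare in this line, there is little room for a hidden subpopulation. Its absence from the isogenic partner strengthens the association.

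Could it be a passenger while RIFIN or STEVOR does the binding? Sequencing var transcripts would not reveal those families, and trypsin is not specific to PfEMP1. Still, sensitivity to mild trypsin is what I would expect of PfEMP1, and a passenger would have to carry a rosetting-associated head structure by coincidence. The alternative is possible but much less likely, and your antibody experiments already address it.

Then there is the choice of fragment. Domains cut from a large protein can lose a binding site that depends on their neighbours, and some rosetting variants also rely on serum proteins. However, I know as background on this family that NTS-DBLα domains from rosetting variants can fold independently, bind erythrocytes and raise antibodies that disrupt rosettes. Your variant belongs to the class for which this approach was developed. Antigenic diversity would matter if you wanted antibodies against other isolates, but you will test them on the very variant used for immunisation.

Finally, might an antibody give a misleading result through nonspecific effects? The irrelevant-variant controls cover that, while binding, surface staining and disruption each test a different link in the argument.

I am fairly confident that this variant is the adhesin, and “likely” is the right word until the functional results arrive. We should go ahead with the NTS-DBLα domain and antibodies, and you should run the assays as proposed.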